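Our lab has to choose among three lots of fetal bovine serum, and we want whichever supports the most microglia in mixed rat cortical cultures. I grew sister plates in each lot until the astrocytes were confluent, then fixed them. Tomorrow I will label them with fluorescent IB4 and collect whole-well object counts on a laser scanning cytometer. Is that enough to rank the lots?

That ranking could favor whichever serum activates microglia most. IB4 lights up round, activated cells, but ramified ones may overlap the astrocyte background so closely that no gate separates them.

Add a nuclear dye and an antibody to CD11b or Iba1, then rank the lots by nucleated, antibody-positive cells per well. Use the lectin only to report what proportion are round and bright.

How many cells IB4 loses has not been established. Inspect double-labeled images from each lot to see how many antibody-positive cells fall outside your lectin gate.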